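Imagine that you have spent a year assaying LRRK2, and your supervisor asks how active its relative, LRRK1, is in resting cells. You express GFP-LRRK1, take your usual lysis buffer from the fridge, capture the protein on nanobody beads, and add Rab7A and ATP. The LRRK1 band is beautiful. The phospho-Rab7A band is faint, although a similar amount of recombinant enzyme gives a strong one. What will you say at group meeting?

If you announce that cells keep LRRK1 almost switched off, you may be crediting the cell with something your buffer did. That bottle contains 1% Triton X-100, which is routine for LRRK2. LRRK1 comes out of it in normal amounts but with little activity, so your beautiful band offers no reassurance. Perhaps Triton breaks up an active multimer, but that idea is untested.

Repeat the lysis with 0.3% CHAPS, or with 1% digitonin if you can afford it, and leave Triton out of every wash. Expect about the same amount of kinase, behaving more like the recombinant protein. The evidence is slim and comes from overexpressed enzyme, so carry a matched Triton dish through as well. For each reaction, divide phospho-Rab7A by total Rab7A, then divide by the LRRK1 signal, and set that beside your recombinant standard.

Should you throw the old bottle away? No, keep it for blotting the cell's own phospho-Rab7A, because the gentler detergents extract only about half as much Rab7A. Decide what you are measuring, and then pick your detergent.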